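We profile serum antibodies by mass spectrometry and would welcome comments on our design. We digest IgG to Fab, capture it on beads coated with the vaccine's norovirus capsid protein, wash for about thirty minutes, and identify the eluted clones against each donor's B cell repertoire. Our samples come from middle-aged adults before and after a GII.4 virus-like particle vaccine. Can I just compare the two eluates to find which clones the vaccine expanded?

**Best answer:** That finds the expanded clones whose Fabs survive your washes. Your donors have probably met several earlier GII.4 variants, and a multivalent particle can recall B cells that bind it only weakly. Their Fabs may wash away. Ignoring rebinding, retention is exp(−k_off × t), so thirty minutes at 0.001 per second costs you over four fifths, and faster dissociation can erase a clone altogether.

Prepare additional beads with capsid proteins from variants your donors lived through, such as those from the mid-1990s and 2006. Keep each antigen separate, and run both time points on every bead type with identical wash times. Don't economize on the pre-vaccination sample, because older variants will also capture antibodies the vaccine never touched. Work out the change within each bead type, then combine the clones that rose on any.

The reasoning comes from limited influenza evidence, so try several donors first. For a clone seen only on older beads, express its Fab and measure kinetics on both proteins. Weaker but measurable binding to the vaccine protein supports recall.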